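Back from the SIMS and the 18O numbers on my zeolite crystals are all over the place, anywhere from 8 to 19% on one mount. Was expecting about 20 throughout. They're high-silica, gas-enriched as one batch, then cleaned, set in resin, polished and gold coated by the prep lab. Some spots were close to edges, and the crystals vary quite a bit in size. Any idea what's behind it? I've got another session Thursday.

My best bet is dilution by ordinary oxygen from the resin, especially as every value is low and some spots were near edges. Instrumental fractionation is far too small to turn 20% into 8%. Before Thursday, plot your results against crystal size and distance from the edge, and inspect the pits by reflected light or SEM.

1. Resin overlap would give low values at edges, cracks and small crystals, where the beam can also punch through. Use a smaller spot in the centres of large crystals, at least a couple of spot widths from any edge. Monitor 12C, which should rise as 18O falls.

2. Incomplete gas exchange would give the opposite pattern, with high rims and small crystals but low cores in large ones. An unevenly exposed bed could also give differences unrelated to size. The fix is longer exchange in a thin bed with excess gas.

3. Preparation may have left water in the pores or exchanged some label away. Even pure-silica zeolites can start swapping framework oxygen with liquid water within hours at room temperature, without visible damage. Ask the prep lab how long the crystals were wet, and whether they used hot water, steam, alkaline cleaner or colloidal silica polish. A brief rinse is unlikely to explain 8%, but a long soak could contribute. Adsorbed water shows as high 16OH and should improve with pumping and longer presputtering, whereas lost label won't return.

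For Thursday, press some untouched crystals from the batch into indium, without washing, resin or wet polishing, alongside unenriched ones as a control. If they were wet for hours, add a few given the same wash to test for label loss. Dry the crystals beforehand at about 120 °C under vacuum, gold coat the mount, and load it the night before. Check charge compensation on the control, then run rim to core traverses on two or three large crystals in the old mount.

If the untouched crystals read near 20%, suspect the preparation, provided the clean polished cores aren't consistently low, since unpolished crystals only show you their rims. If everything stays low, get a bulk value by laser fluorination, warning the lab about the enrichment. Your 20% may be optimistic if it assumed complete exchange.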